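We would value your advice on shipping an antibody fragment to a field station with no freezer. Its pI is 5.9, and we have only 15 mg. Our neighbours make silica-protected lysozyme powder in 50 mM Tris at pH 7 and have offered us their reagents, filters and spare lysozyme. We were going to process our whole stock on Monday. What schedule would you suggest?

Use Monday to choose the buffer with just 3 mg. Lysozyme is basic, whereas your fragment is mildly acidic and could pass straight through the filter after reaction in Tris. Mixing in lysozyme or magnesium is an unreliable fix, since solid can appear with over half the protein still uncollected.

In the morning, transfer 1 mg into 1 mL of 50 mM glycine at pH 7.4, with neither Tris nor additives. I expect this to work best, potentially trapping nearly everything, but the supporting evidence is slim. Prepare equivalent tubes in their Tris buffer with and without 20 mM calcium chloride, and a protein-free control for each.

After lunch, add prehydrolysed tetraethyl orthosilicate at 1:50. Follow the pH, because glycine does little to steady it. An hour later, centrifuge at 14,500 × g, wash with water and measure protein in both liquids. Capture equals one minus their combined protein mass divided by the input.

On Tuesday, scale up whichever captured most. Collect on 0.7 μm glass fibre, assay the filtrate, wash and allow 24–48 hours for drying. Confirm that released fragment still binds before shipping.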